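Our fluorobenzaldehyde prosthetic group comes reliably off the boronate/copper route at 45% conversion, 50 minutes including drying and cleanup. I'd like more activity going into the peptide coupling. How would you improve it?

Assuming it is 4-fluorobenzaldehyde, I'd switch to the commercial trimethylammonium triflate precursor. The aldehyde already activates the ring for direct substitution, so copper is unnecessary, and conversions of 70% or more are common.

- Dry the fluoride with about 5 to 10 mg of K222 and 1 to 2 mg of potassium carbonate.
- Add 3 to 5 mg of precursor in 0.5 mL of dry DMSO and heat, sealed, at 90 to 100 °C for 5 to 10 minutes.
- Cool, dilute with water and pass through cation-exchange and C18 cartridges in series. Wash, then elute the C18 with about 1 mL of ethanol. Removing the charged precursor matters because its aldehyde competes for peptide.

Allow roughly 30 to 35 minutes. Reaching 70% in 35 minutes would give about 1.7 times your present activity at equal recovery. You also avoid benzaldehyde from protodeboronation, another competitor in the coupling.

If you need the meta isomer, keep the copper route and try low-base [18F]TBAF with 2:1 DMA and n-butanol at 110 °C under air. Stir the dried fluoride with the copper solution for 5 minutes at room temperature before adding the boronate and heating. This may help by forming a copper fluoride complex first, so check it against your usual order. Conversion is the better target, since saving ten minutes gains only about 6.5%.

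With either route, couple directly from the eluate, because fluorobenzaldehyde is volatile and easily lost on evaporation.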